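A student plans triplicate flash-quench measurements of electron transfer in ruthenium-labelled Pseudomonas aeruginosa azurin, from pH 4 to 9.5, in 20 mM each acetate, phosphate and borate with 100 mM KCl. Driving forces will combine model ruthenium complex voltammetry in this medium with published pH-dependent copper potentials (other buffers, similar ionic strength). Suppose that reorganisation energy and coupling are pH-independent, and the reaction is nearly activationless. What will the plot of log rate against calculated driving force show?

The plot will be almost flat, because the points lie near the top of the Marcus parabola.

With coupling and reorganisation energy fixed, pH acts only through the driving force, which changes by roughly 0.1 eV or less. For a reorganisation energy of around 0.8 eV, moving 0.1 eV from the optimum lowers the rate by only about 12%, or 0.05 log units, comparable to typical replicate scatter.

Borrowing copper potentials from other buffers and using a model ruthenium complex might misplace the driving forces by a few tens of millivolts. That only slides points sideways along a nearly level curve, so the plot stays flat.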